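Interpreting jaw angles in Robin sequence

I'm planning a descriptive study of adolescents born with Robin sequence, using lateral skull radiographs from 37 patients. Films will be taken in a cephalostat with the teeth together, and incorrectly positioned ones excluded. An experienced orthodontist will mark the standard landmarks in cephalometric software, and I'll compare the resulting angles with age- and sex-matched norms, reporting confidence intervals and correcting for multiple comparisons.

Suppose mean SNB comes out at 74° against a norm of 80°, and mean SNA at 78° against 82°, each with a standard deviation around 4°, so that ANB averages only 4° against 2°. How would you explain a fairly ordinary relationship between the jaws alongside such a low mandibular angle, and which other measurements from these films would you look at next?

The obvious reading is that both jaws sit back relative to the anterior cranial base. ANB is SNA minus SNB, so a maxilla 4° behind its norm conceals most of a 6° mandibular deficit, leaving only 2° of extra discrepancy. The maxillary position could reflect intrinsic growth or, where relevant, cleft palate repair.

Could inconsistent landmark placement produce this? An experienced observer's error for these angles is roughly 1°, which contributes little to a standard deviation of 4°. With 37 patients, the standard error is about 0.7°, already including that noise, and the 95% intervals are approximately 72.7° to 75.3° for SNB and 76.7° to 79.3° for SNA. Both are well clear of the norms. Erasing the deficits would require consistent misplacement by several millimetres, which is implausible with standard landmarks on well-positioned films.

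Next, measure mandibular length (Co–Gn), ramus height and maxillary length (ANS–PNS) to separate small jaws from posteriorly placed ones. Add sella–nasion length and inclination and the cranial base angle to describe the reference both angles share. The mandibular plane and gonial angles will show any backward rotation, while the Wits appraisal, overjet and incisor inclinations will show how the jaws relate and whether the teeth compensate.

The reading that holds is retrusion of both jaws, greater in the mandible, which leaves their relationship looking fairly ordinary.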